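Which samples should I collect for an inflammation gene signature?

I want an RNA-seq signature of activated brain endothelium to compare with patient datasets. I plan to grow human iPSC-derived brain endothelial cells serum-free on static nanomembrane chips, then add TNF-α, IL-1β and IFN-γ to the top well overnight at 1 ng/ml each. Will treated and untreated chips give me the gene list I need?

Best answer: Cultures like yours noticeably lose cells at just 50 to 100 pg/ml of each cytokine, so your signature could describe the survivors of an injury. Even 25 pg/ml disrupts most barriers, while 10 gives activation with some leak. Those figures are established for only one stem cell line, so first try 0, 1, 10, 25, 50 and 100 pg/ml alongside your intended dose. Check for gaps, measure lucifer yellow permeability and confirm that ICAM-1 rises. Plan to sequence at 10 pg/ml each, going lower if you find cell loss or unwanted leak.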